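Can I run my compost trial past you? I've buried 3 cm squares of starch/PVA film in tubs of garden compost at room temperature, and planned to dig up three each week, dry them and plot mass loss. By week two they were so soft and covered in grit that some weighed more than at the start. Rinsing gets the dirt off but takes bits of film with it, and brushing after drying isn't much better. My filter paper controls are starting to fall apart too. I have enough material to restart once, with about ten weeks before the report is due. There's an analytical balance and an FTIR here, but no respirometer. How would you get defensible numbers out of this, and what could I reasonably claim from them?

I would restart with each specimen in its own mesh bag and correct for grit by ashing, so you never have to get the film clean.

- Use 5 cm squares in nylon mesh with openings of about 0.2 mm. Get starting dry masses using spare squares dried to constant weight.
- Sieve the compost, keep it as damp as a wrung-out sponge and log the temperature.
- Retrieve three or four bags on days 3, 7, 14, 28, 42 and 56, leaving time to write. Include bagged filter paper, whose breakdown is a good sign of active compost.
- Dry the bags at 50 °C, recover and weigh the contents, then ash at 550 °C. Use the ash fraction of compost alone to estimate adhering dirt, allowing for any ash in the film.
- Soak extra squares in sterile water to estimate how much simply dissolves.

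Without a furnace, weigh the dried bags whole, subtract their starting weights and the gain of buried empty bags, and photograph the remains. Run FTIR on clean fragments to look for preferential starch loss, remembering that soil silicates overlap the starch bands near 1,000 cm⁻¹.

You can claim mass loss and disintegration in compost at room temperature. You cannot claim complete biodegradation or compostability, because PVA can dissolve or escape as fragments without being metabolised.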